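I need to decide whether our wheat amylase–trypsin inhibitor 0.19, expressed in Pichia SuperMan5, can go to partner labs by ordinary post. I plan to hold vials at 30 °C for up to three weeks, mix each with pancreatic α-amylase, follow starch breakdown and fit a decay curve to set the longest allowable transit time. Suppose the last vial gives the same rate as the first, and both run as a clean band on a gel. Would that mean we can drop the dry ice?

Not on that evidence. A flat curve is also what I would get from protein that never inhibited, and that is what I should expect here. When made in SuperMan5, 0.19 shows no inhibition of commercial α-amylase or trypsin, and neither do CM1 and CM3. They are probably misfolded, since they show very little helix where four α-helices are expected. A clean band says nothing about this, and I could end up assigning an unlimited transit time to inactive material.

So the baseline comes before the incubator. I will get a native wheat inhibitor preparation and run dilution series of it and my fresh protein side by side against the amylase, with matched buffer and a mock purification as controls.

If mine inhibits more as the dose rises and those controls do nothing, I keep the assay. If neither preparation inhibits, I troubleshoot the assay, the enzyme source and the native material.

If only the native preparation works, I check folding before trying other enzymes. That means circular dichroism in 10 mM sodium phosphate without NaCl, in a 1 mm cell, from 190 to 260 nm. Little helix would point to misfolding and send me back to production. A helical spectrum would make another target worth trying, because the native mixture may owe its activity to other isoforms or combined subunits.

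I can't simply borrow the α-glucosidase assay. CM3 from human 293T cells inhibits that enzyme despite lacking both namesake activities, so it is the first alternative for that material, but mine is a different protein from a different host.

Whichever assay gives a dose response, I will then deliberately damage an aliquot and confirm that it inhibits less. The three-week series starts once both tests pass, and until then we ship on dry ice.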